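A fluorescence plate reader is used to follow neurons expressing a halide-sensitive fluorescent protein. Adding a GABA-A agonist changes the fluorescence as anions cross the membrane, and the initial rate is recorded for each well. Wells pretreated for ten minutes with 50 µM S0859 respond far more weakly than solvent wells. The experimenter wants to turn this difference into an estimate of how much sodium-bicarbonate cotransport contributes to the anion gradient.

The fluorescence rate reflects anion flux, and the receptor current underlying that flux is I = g(V − E_GABA). Writing D for the driving force gives

I_drug/I_baseline = (g_drug/g_baseline) × (D_drug/D_baseline).

One optical rate cannot determine both factors. Reading it as a gradient change assumes constant g, yet 50 µM S0859 can drive GABA-A responses to zero within minutes, even while glutamatergic currents survive. Support for this is narrow, so measure g in your cells.

Since g is the slope of I against V, patch sister cultures whole-cell at several voltages with set chloride, strong pH buffering and tetrodotoxin. Puff 30 µM isoguvacine before, during and after the same ten-minute treatment. The blocked fraction is then 1 − g_drug/g_baseline, which must be compared with solvent rundown.

It follows that gabazine, titrated to that fraction, shows what conductance loss alone does to the plate signal. If it matches S0859, no transporter contribution need be invoked. Infer one only if knockdown, verified through pH recovery, reproduces the effect with g preserved.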